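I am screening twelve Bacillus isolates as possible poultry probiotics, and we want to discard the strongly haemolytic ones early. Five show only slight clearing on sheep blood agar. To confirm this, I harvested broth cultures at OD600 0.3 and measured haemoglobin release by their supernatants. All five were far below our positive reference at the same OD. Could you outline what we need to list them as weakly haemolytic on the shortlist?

You need a second, denser harvest. Matching the OD seems fair, but strains may develop activity at different densities, so an early low reading can hide a strong isolate. This happens in Brachyspira hyodysenteriae, even when the plate agrees. That is limited evidence for Bacillus, so check it directly.

1. Run pilot growth curves in your medium, and choose an early and a later harvest density.
2. At each, collect supernatants from independent cultures of the five, the strong reference and a known weak strain.
3. Incubate with washed sheep erythrocytes, including sterile broth and detergent controls. Convert absorbances to percentage lysis as 100 × (sample − broth)/(detergent − broth). Dilute supernatants if lysis saturates.
4. Compare candidates with the reference within each density, allowing for multiple comparisons and the spread of your controls. Harvest later still if activity keeps rising.

Shortlist as weak only those that remain clearly below the reference throughout. Any that catch up belong with your strong isolates, flagged as density dependent. Weak haemolysis alone does not establish safety.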